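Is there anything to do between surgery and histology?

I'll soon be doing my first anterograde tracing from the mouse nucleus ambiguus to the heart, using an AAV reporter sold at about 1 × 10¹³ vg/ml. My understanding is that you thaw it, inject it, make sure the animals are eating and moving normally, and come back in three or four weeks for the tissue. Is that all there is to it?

You need to keep visiting. Mice can recover normally from AAV injection into that area and then suddenly become sick two to three weeks later. Look at their breathing and activity and weigh them daily, right up to collection, acting on your humane endpoints.

Also dilute the stock tenfold, to about 1 × 10¹² vg/ml. Although that isn't confirmed to lower the risk, AAV9-CAG-FLEX-tdTomato at that strength still reveals axons in cardiac ganglia with antibody staining. Take a few mice all the way through on your diluted lot, and continue if they stay well and show labeling.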